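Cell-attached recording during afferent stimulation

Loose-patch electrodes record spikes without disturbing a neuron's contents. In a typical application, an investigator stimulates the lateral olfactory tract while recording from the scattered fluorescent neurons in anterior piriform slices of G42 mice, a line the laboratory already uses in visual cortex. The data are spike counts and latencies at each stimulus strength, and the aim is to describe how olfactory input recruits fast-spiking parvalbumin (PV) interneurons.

Establish identity before interpreting recruitment, because a reporter that labels a region thinly may be marking another kind of neuron. Unlike their neocortical counterparts, piriform G42 cells are adapting, high-resistance neurons (around 450 MΩ), with 1 ms spikes and peak rates near 70 Hz. Their responses cannot stand for fast-spiking inhibition. Repatch some in whole-cell mode, apply 10 pA increments, and compare them with local PV-Cre cells and neocortical G42 cells. This check matters especially in adults, since the available evidence is limited and comes from juveniles. Measure PV recruitment itself in PV-Cre animals.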